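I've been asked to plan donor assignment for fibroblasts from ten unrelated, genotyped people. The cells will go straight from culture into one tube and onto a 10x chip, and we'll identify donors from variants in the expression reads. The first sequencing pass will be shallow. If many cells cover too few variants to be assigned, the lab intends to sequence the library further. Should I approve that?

A droplet's contents are fixed at capture, and sequencing only changes my evidence about them. That is why I'd distrust a doublet fraction that rose and rose with depth. I know HTODemux and GMM-Demux behave that way on CellPlex-labelled lung tumour cells, throwing out good singlets once tag reads pass an optimum. With any tagged pool I'd want to look for it by downsampling and comparing with demux_tags or deMULTIplex2.

But these fibroblasts will carry no tags, and no tag caller will touch them. Their identities come from alleles in their transcripts. A cell with too few informative sites is short of evidence, and reading more of its molecules covers more sites. The lab's proposal therefore addresses the actual limitation, and it improves the expression profiles too.

All I need is the routine look at sequencing saturation, to see that there are unread molecules left, and at whether the ambiguous barcodes are real cells. I'll approve deeper sequencing on those ordinary terms, then merge the runs and repeat the genotype assignment.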